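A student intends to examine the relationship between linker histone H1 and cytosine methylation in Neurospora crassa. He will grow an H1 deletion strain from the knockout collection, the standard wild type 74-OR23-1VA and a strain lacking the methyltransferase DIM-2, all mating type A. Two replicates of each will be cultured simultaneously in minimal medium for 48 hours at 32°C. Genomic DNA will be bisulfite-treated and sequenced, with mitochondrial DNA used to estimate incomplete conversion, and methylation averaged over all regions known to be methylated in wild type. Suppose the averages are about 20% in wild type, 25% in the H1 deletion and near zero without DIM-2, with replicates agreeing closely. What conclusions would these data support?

The comparison rests on a difference of five percentage points, so the first question is whether bisulfite conversion could differ that much between strains. Unconverted cytosines read as methylated, and mitochondrial DNA need not convert exactly like nuclear DNA. However, the near-zero result without DIM-2 shows that these same nuclear regions convert well. To explain the increase, about 6% of unmethylated cytosines would have to escape conversion specifically in both H1 deletion samples, whereas typical failure is roughly 1% or less. The DNA is purified first, so H1 cannot affect the chemistry, and a failure that large should show in the mitochondrial reads.

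The strains could also differ in more than H1. The knockout collection was made in the background of this wild type, and mating type, medium and culture time are matched, so there is little reason to expect a large background effect. If the deletion grows more slowly, its physiological state at 48 hours could differ and contribute to the change. That would make the effect indirect without making it false. Reintroducing H1 would be the way to firm up the attribution.

Finally, averaging over regions methylated in wild type limits the scope of the result. It cannot reveal new methylation elsewhere or distinguish a uniform rise from a larger one at some regions. It does not create the increase, though, since choosing regions for their wild-type methylation would, if anything, favour the wild type.

The data would support the conclusion that H1 is not required for bulk cytosine methylation at these regions, and that its loss modestly increases methylation there, by about five percentage points or a quarter in relative terms. They also confirm that essentially all the wild-type signal depends on DIM-2. This fits H1 mildly restraining methylation, although it does not show that H1 does so by blocking DIM-2's access to DNA.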